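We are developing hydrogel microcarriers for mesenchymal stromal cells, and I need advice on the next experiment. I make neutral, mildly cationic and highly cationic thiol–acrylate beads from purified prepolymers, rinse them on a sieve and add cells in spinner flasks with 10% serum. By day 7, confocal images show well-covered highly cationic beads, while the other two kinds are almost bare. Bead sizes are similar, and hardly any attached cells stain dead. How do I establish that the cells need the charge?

Bare neutral beads beside crowded cationic ones can arise in two ways. The cells may need charge, or the freshly cured material may hinder attachment in a way that strong charge overcomes. Unbound polymer and residual solvent are the likely culprits in the second case, and neither pure starting materials nor a sieve rinse excludes them. Your dead stain cannot help, since it misses cells that never held on.

To separate these explanations, purify the finished beads.

1. Make three lots of each formulation, timed for a shared seeding day. Keep one as your rinsed reference.
2. Dialyze the second, before adding any cells, against plenty of water for several days with daily changes. This is the essential treatment, especially for the neutral beads.
3. Put the dialyzed lot and the third, undialyzed lot in 70% ethanol for one hour. The third lot reveals what ethanol does alone.
4. Wash all lots three times with sterile PBS, then hold them in medium at 37°C for one hour.
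5. Seed equal bead surface areas under identical stirring, with tissue culture plastic as a check on the cells.
6. Sample after a few hours for attachment. On days 3 and 7, measure live cells/mm² of bead surface, spread area and circularity (4π × area/perimeter²). Watch for cells that are plentiful but still rounded.
7. Work out the cationic-to-neutral density ratio for each treatment, and test the interaction of charge and purification in a two-way ANOVA across independent cultures.

If neutral beads fill in and pull the ratio toward one, charge is dispensable. Try longer dialysis until their counts level off, checking stiffness and swelling in PBS for signs of ester hydrolysis.

The mechanism is unconfirmed, and how widely the effect applies is uncertain. Your cells may really need charge or adhesive motifs under stirring. A gap that survives thorough dialysis would make that case much stronger.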